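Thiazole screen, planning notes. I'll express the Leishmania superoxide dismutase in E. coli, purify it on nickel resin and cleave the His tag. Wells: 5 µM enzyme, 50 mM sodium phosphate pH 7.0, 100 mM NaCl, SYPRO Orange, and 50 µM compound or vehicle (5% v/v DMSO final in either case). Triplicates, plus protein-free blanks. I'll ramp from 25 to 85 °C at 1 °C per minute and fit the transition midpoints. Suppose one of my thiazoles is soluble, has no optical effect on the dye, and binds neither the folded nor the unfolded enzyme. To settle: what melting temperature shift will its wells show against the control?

A ligand shifts the melting temperature by binding one state of the protein in preference to the other. Binding to the folded enzyme raises the midpoint, and binding to the unfolded enzyme lowers it. This thiazole does neither, so it leaves the unfolding equilibrium alone. It is also soluble and has no effect on the dye, so the fitted curve should not be distorted.

Could 5% DMSO itself loosen the fold? It may move the midpoint relative to plain buffer, probably downward by roughly a degree or two. However, compound and vehicle wells contain the same 5%, so that offset cancels on subtraction. It would spoil the comparison only if it destabilised the enzyme enough to remove a measurable transition, which is unlikely at this concentration for a typically robust protein such as a superoxide dismutase.

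I'll calculate ΔTm as the mean midpoint of the three compound wells minus that of the three vehicle wells. Individual wells will probably scatter by a few tenths of a degree, so the measured difference may be slightly positive or negative. The protein-free blanks should show no transition, and the compound and vehicle melting curves should overlay.

The expected shift is 0 °C within replicate error, roughly ±0.5 °C, and this thiazole will correctly score as a non-hit.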